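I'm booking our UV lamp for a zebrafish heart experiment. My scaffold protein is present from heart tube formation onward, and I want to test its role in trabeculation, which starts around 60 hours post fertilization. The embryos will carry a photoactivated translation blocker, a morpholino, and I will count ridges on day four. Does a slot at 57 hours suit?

Book about 38 hours instead, which is onset minus 22 hours. Blocking translation leaves the existing scaffold in place, and depletion can take almost a day, so a three-hour head start risks a false negative. Test 32, 38, 44 and 50 hours, then use the latest exposure that clearly affects the ridges while sparing looping and chamber formation. The 22-hour figure is a tentative one borrowed from the retina, and an unstable protein may need much less. Stain hearts at 60 hours to see whether yours has actually gone.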